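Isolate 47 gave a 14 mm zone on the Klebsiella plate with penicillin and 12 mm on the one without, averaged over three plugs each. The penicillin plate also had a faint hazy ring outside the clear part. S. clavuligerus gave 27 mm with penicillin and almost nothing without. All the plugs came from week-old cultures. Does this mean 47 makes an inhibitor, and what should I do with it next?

Not on this evidence. The 12 mm zone without penicillin means 47 makes an antibacterial, and 2 mm extra could easily be plug variation. The hazy ring might be a little inhibitor, but could equally be two antibiotics adding up.

Test it directly with nitrocefin, using methanol extracts of the agar, since broth may lack the activity. Preincubate extract with beta-lactamase, or a lysate of your Klebsiella, for 15 minutes, then compare hydrolysis rates against extracts of uninoculated agar and S. clavuligerus. Sample on days 2, 3, 5, 7 and 9, since an inhibitor may peak briefly. Without nitrocefin, put twofold extract dilutions on discs, dry them and look for activity that persists only with penicillin.

If you used the usual 6 µg/mL penicillin G, retest at 0, 6 and 60, checking that the lawn stays confluent. The low dose can miss weak inhibition even when S. clavuligerus gives large zones, probably because too little penicillin survives.

If any test is positive, fractionate to separate the two activities. Otherwise, freeze a stock and move on.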